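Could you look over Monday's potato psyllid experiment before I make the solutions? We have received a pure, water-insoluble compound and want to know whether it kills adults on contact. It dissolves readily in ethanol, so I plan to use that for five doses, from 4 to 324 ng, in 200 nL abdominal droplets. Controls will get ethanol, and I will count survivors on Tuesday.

Make one change: put 0.01% (v/v) Tween-80 in the ethanol used for every dilution and control. Prepare it by diluting a 1% stock hundredfold. Even fully dissolved, a lipophilic compound can look inactive without surfactant, probably because it spreads and penetrates poorly on insect wax. You could underestimate potency by a factor of ten or more. Evidence across compounds and species is sparse, so also run matched doses in plain ethanol with their own control. Consider higher doses or a different solvent only if both versions fail.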